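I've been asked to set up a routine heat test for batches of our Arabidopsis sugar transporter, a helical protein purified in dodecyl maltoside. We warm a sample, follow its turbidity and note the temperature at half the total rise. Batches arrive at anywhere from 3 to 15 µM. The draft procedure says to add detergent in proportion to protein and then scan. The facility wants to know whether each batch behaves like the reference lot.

Proportional dosing would give the strongest batch five times the detergent of the weakest. I can't assume that cancels out. Detergent may keep protecting well after micelles outnumber proteins, enough to outweigh the higher protein concentration, so a poor but concentrated batch could pass.

That expectation rests on limited evidence from a β-barrel in LDAO. My helical transporter could go the other way, especially if detergent destabilizes it. I'll find out with two series from the reference lot:

1. I'll vary protein from 3 to 15 µM with detergent held constant.
2. I'll prepare 2, 4, 8 and 16 µM protein with detergent rising in step.

After checking folding and oligomers, I'll scan against matching detergent blanks at several rates from 0.5 to 5°C/min, fit sigmoids and plot the midpoints. The two concentration slopes could have opposite signs, so neither series can replace the other.

The final procedure will specify one low protein concentration, one detergent concentration and one ramp, chosen for good folding, complete transitions and linear trends. Every batch gets adjusted to those values.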